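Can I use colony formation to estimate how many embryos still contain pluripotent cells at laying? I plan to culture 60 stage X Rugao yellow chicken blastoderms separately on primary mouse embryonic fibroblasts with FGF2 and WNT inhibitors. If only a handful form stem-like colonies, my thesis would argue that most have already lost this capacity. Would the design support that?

No. Primary fibroblasts give colonies from roughly a tenth of these embryos, yet STO feeders give them from most or all, for unknown reasons. You would be blaming embryos for a feeder effect. Use inactivated STO and avian knockout serum replacement medium containing 4 ng/mL FGF2, 2 µM IWR-1 and 2.5 µM XAV-939. Test pluripotency early, since cultures decline after about six passages. Trust your primary batch only if it matches working STO on pooled spare cells, and base the thesis on the STO counts.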